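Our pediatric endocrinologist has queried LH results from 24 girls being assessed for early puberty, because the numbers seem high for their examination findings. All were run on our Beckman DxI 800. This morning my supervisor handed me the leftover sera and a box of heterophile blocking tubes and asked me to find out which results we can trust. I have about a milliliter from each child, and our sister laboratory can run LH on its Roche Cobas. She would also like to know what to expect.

My first instinct is to tell her that false results will drop and true ones will hold. On this assay, though, I should warn her about jumps. Most treated samples will stay near baseline, but perhaps a quarter could double or more, and a few could rise as much as fortyfold. That could make a prepubertal child look pubertal. Those proportions rest on thin evidence from one tube product, so I need to check them here.

This is my order of work.

1. I'll confirm in the insert that the particles carry goat anti-mouse antibody. Its interaction with mouse antibodies in the blocker is the suspected cause, and its presence is my reason to get untreated Cobas results first.
2. I'll obtain four results per child, with and without treatment on each instrument. Several sera known to be free of interference will get the same handling, because the artifact skips most samples.
3. I'll graph treated/untreated ratios logarithmically and give their median, their range, and the shares at or above 2 and at or below 0.5. A Wilcoxon signed-rank test goes alongside, but a large p-value won't clear any individual result.
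4. I'll measure the coefficient of variation in replicates and multiply it by 2.8 to set my flag. If it is 5%, changes over 14% get flagged.
5. I'll work out the normal gap between instruments from untreated pairs. Beckman reading roughly a fifth lower would be unsurprising.
6. I'll check every flag against the Cobas. If the DxI value drops into line, interference is likely. If only the DxI value climbs, I'll record a probable tube artifact and never release it as corrected LH.
7. I'll keep investigating any untreated mismatch, since neither a climb nor a flat result excludes interference. That includes asking the manufacturer about blocking anti-goat or anti-alkaline phosphatase activity.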